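# Keeping z encoding when astigmatic imaging goes deep

## A fixed astigmatism setting fails in tissue

Astigmatic 3D localization microscopy loses axial (z) information deep in tissue unless the applied astigmatism is increased, even with adaptive optics. This happens when an oil objective focuses tens of micrometres into glycerol-mounted brain slices, although their refractive index is close to the oil's. The technique reads z from the difference between a spot's x and y widths. As aberrations grow with depth, spots lose their ellipticity, and neighbouring focal planes cannot be stitched together.

It is therefore not enough to correct aberrations with a deformable mirror and then add the astigmatism that worked near the coverslip. Sharp lateral detail does not show that z is right.

Recalibrating at depth cannot recover lost sensitivity either. Axial error is roughly the uncertainty in the width difference divided by its slope against z. A new calibration can remove bias, but it cannot steepen that slope.

The likely cause is higher-order spherical aberration that survives correction. Other residual aberrations, scattering or background could also contribute.

## Increase astigmatism with depth

Keep the adaptive correction, and add a depth-specific amount of astigmatism. Simulate the point spread function at each imaging depth, and choose the amplitude that keeps the simulated calibration curve of width difference against z constant. This restores z encoding and lets focal planes merge into a volume.

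Calculate amplitudes for your own optics and mounting medium. As a starting point to adjust, model the index mismatch, subtract only the modes your mirror corrects, and match your near-coverslip curve.

## Where depth-specific astigmatism applies

The method works down to 50 µm in fixed, antibody-stained rat cortex in a glycerol buffer, with a 1.49 NA oil objective and an estimated sample index of about 1.48. Deeper in such slices, background fluorescence hinders both correction and detection, and extra astigmatism cannot remove it. The depth at which a fixed setting starts to fail isn't established. Neither are absolute axial accuracy, any cost in lateral precision, or performance with other tissues, buffers or optics.

In a different set-up, scan beads embedded in the tissue through known z steps near the coverslip and at working depth, using your usual correction and fixed astigmatism. Compare the slopes of width difference against z, allowing for focal shift. A clearly flatter slope at depth means you are losing encoding.

A fixed setting is fine near the coverslip where you calibrated, and 2D imaging needs no added astigmatism. For 3D imaging tens of micrometres into tissue with an oil objective, plan from the start to correct aberrations and increase astigmatism with depth.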